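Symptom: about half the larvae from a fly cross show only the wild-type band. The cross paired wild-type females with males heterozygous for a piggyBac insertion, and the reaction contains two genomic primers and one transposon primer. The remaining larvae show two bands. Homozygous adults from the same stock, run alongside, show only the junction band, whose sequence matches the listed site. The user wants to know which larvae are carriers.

A wild-type band arises whenever a chromosome is uninterrupted between the genomic primers. It misleads when the annotated insertion is not there, as can happen at exon 2 of ebony e^1, for which the e^11 deletion is a safer substitute. Laboratories report mixed results, so always check your own homozygotes.

Here they lose that band and give the correct junction, so the assay is sound. Score two-band larvae as carriers and the others as wild type, keeping a known heterozygote in each run. This cross should yield about half of each.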